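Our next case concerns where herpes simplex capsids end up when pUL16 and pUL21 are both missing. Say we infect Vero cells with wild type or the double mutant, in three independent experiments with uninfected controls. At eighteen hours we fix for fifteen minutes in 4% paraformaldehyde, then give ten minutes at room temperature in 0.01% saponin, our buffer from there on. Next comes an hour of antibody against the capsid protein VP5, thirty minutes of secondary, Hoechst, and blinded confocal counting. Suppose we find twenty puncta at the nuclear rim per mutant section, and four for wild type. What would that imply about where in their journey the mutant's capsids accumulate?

Saponin opens membranes by binding cholesterol, which is plentiful in the plasma membrane and scarce in the nuclear envelope. At 0.01%, we therefore expect antibody to enter the cytoplasm while remaining excluded from the nucleus and perinuclear space. Could keeping saponin in the buffer breach the envelope, so that we count nuclear capsids by mistake? That is unlikely at this concentration, and it would be hard to miss. By eighteen hours, infected nuclei are packed with VP5, so a breached nucleus would stain through its interior. Discrete puncta confined to the rim are what we expect from labelling on the outside, and both viruses received the same treatment.

We can thus read twenty against four as a fivefold excess of capsids on the cytoplasmic face of the nuclear envelope. This late in infection, they should mostly be progeny. Without pUL16 and pUL21, capsids that have reached the cytoplasm accumulate against the outside of the nucleus, as they would if docked at nuclear pores, instead of moving on to final envelopment.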